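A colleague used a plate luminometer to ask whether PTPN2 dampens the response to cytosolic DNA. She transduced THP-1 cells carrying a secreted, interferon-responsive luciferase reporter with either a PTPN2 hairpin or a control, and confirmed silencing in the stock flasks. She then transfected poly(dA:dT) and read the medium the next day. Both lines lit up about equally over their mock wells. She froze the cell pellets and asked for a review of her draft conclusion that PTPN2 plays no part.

The conclusion requires that PTPN2 was depleted while the reporter was being made, and neither the stock flasks nor the luminometer can show that. Within a day, a stimulus can bring an shRNA-silenced transcript partly or fully back. The lines would then have become alike during the assay, and more replicate wells would not help.

The most useful next step is to extract RNA from the frozen pellets. Measure PTPN2, IFNB1 and a stable reference gene in both lines, mock and stimulated. Testing the control line alone will not do, because its target level can hold steady while the silenced line recovers.

Subtract the reference Cq from each gene's Cq to get ΔCq. For PTPN2, compute the remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control), once for each treatment. Using independent cultures, test the hairpin-by-treatment interaction on ΔCq for both genes. Plot everything against mock-treated controls to reveal which line shifted.

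If R nears 1 with DNA, the draft should say "inconclusive." She should then knock out PTPN2 or inhibit it acutely, since neither approach relies on RNA interference. Overexpression supplies the reverse test, as a suppressor should dim the reporter. To keep using the hairpin, she needs a dose and time series of PTPN2 mRNA and protein that identifies lasting depletion alongside a clear, unsaturated signal. Any claim about STING also needs cGAMP stimulation or STING-deficient cells, because poly(dA:dT) can signal through RIG-I.

If the protein stays low throughout, recovery is not the explanation. That leaves saturation, pathway bypass, redundancy or a real absence of effect to consider.

The evidence for this kind of rebound is narrow and limited to mRNA, so her cells may not show it. If they do, that alone would not distinguish interferon feedback from weakened silencing or a transfection effect.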